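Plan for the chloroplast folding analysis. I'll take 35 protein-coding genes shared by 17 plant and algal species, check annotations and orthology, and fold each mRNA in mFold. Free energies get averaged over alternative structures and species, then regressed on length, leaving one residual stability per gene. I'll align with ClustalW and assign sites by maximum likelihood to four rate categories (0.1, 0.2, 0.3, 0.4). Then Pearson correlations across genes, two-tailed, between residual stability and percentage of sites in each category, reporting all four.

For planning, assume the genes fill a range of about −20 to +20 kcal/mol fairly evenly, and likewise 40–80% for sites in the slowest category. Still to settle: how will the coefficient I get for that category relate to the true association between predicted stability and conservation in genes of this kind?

Pearson's coefficient is essentially the average product of the two standardised variables, so each gene's influence depends on how far it lies from the means. With only 35 genes, one or two far from the rest on both axes could create a correlation by themselves.

That requires isolated points, and the assumed distributions have none. An even spread from −20 to +20 kcal/mol has a standard deviation of about 11.5 kcal/mol, and one from 40 to 80% has a standard deviation of about 11.5 percentage points. The most extreme gene is thus only about 1.7 standard deviations out and supplies roughly 9% of the sum of squares on either axis. Dropping one would typically move the coefficient by a few hundredths, and by about 0.1 for an awkwardly placed corner point. Pearson is suitable as planned.

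The coefficient for the slowest category should therefore be an approximately unbiased estimate of the true linear association between length-adjusted predicted stability and conservation, with ordinary sampling error. At this sample size, a magnitude of about 0.33 reaches two-tailed significance at 0.05, and an observed 0.5 would have a 95% interval of roughly 0.2 to 0.7.

Report the coefficient with its interval and scatter plot. Since more negative free-energy residuals mean greater stability, a negative coefficient will mean that more stably folded genes have more slowly evolving sites.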